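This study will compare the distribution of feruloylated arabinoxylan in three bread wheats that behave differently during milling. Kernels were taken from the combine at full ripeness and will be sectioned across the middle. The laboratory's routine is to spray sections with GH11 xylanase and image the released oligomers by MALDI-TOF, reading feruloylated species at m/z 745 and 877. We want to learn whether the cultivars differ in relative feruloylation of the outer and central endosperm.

The choice of digest depends on the age of the tissue. In young grain, arabinoxylan is heavily acetylated, and M+2 isotopes from acetylated oligomers at 743 and 875 can bury the weak feruloylated peaks. Such tissue needs acetylxylan esterase alongside the xylanase. Our kernels are all fully ripe, when acetylation is much lower and feruloylated signal is relatively strong, and no immature stage enters the comparison. We will therefore use xylanase alone, as usual.

1. We will section several kernels of each cultivar at the same position and distribute the cultivars across slides, so that slide effects cannot mimic cultivar effects.
2. We will desalt the xylanase into water and apply it as a fine spray, starting at 5 U/mL and 0.3 µL/mm². Lichenase will be omitted because β-glucan is outside our question.
3. Slides will be incubated at 40 °C for three hours in saturated humidity.
4. Every section will receive the same amount of xyloglucan heptasaccharide as an internal standard, followed by DHB matrix with equimolar dimethylaniline.
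5. We will acquire all images with identical settings and assign sodium adducts using m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. The peaks at 745 and 877 will be read as singly feruloylated oligomers of four and five pentoses.
6. We will outline outer and central endosperm on optical images, and display ion maps normalized to the internal standard.
7. Within each region, we will divide summed feruloylated signal by summed nonferuloylated arabinoxylan signal. Sections from one kernel will be averaged, making the kernel the unit of replication.
8. We will compare these ratios among cultivars and regions and report the differences with confidence intervals.

Because the two classes of oligomer ionize differently, the ratios will be presented as relative indices of feruloylation and will not be converted to ferulate content.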